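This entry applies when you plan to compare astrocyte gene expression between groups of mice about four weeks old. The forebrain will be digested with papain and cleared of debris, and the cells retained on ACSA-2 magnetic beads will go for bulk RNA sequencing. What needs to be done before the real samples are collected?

1. Stain a pilot eluate from every group for ACSA-2, the oligodendroglial marker O4, viability and nuclei. On thin evidence, about a third of cells can be O4-positive, and unequal contamination can mimic differential expression.
2. Count O4 on live, nucleated single cells, because debris and doublets call for better cleanup first.
3. If these cells are rare throughout, keep your protocol. If they are common or differ between groups, remove them with anti-O4 beads and select astrocytes from the flow-through. This removes most O4 signal, but still treat myelin transcripts as possible carry-over.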